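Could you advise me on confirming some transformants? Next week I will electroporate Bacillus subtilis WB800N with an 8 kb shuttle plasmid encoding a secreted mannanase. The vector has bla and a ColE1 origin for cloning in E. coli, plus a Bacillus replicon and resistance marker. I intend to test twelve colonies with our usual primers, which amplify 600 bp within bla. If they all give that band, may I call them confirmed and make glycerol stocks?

A colony PCR band arises from any matching template in the cell, and WB800N already has bla in its chromosome. Its disrupted cat marker sits within a pBR322-derived plasmid integrated at ispA, which also brought in the ColE1 origin and much of tetA. Your 600 bp product therefore cannot distinguish a transformant from the starting strain.

The shared DNA also gives your vector somewhere to recombine, so a resistant colony may have no free plasmid. The frequency is not established and may depend on the vector and how you deliver it. I would proceed as follows.

1. Compare your full vector map with the strain's construction history. Include the Bacillus selection marker, since a cat gene could be another shared region.
2. Replace the bla primers with a pair specific to your mannanase construct. Try them on untransformed WB800N, and redesign them if they give a band. A positive colony then contains your gene, though its location is still unknown.
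3. Grow several positive colonies under selection. Resuspend each pellet in miniprep resuspension buffer containing 1 mg/ml lysozyme, hold it at 37 °C for 30 minutes, and finish the preparation.
4. Load uncut and restriction-digested portions next to your original plasmid, treated the same way. You want free plasmid in the uncut lane and the full set of fragments in the digest. Allow a day or two, and do not skip this step, because it answers what the insert PCR cannot. It will not rule out an extra chromosomal copy.
5. Assay the verified clones for secreted mannanase.

Should many clones lack or lose the plasmid, try KO7A first. It has no known vector remnants and lacks the same eight extracellular proteases, but it is hygromycin resistant, retains ispA and has no established yield advantage. If a WB800N clone passes the gel and makes your enzyme, keep it and make your stocks from that.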